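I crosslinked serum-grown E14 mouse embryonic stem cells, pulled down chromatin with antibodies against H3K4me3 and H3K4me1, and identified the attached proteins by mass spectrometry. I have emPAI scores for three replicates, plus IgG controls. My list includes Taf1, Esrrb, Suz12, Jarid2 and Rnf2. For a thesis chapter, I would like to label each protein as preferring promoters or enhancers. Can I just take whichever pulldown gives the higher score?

Use the higher score as a provisional label, but flag every PRC1 and PRC2 subunit as unreliable, including your Suz12, Jarid2 and Rnf2.

Your pulldowns report the marks on all the chromatin a protein covers. Polycomb proteins spread around repressed promoters, where both marks can be similarly low. Expect near ties, with PRC2 leaning toward H3K4me1 and getting false enhancer labels. PRC1 may land on the promoter side. Three agreeing replicates cannot exclude this, because each samples the same chromatin.

Average the replicates, keep proteins at least fivefold above IgG, and print the H3K4me3/H3K4me1 ratio beside each label. Annotate Polycomb enhancer calls as possible binding around repressed promoters, and call other near ties ambiguous.

Where ChIP-seq exists, correlate each protein's binned signal with both marks, and inspect whole bound regions plus several kilobases of flank. Set your near-tie cutoff from the margins of the wrong calls, and report accuracy by class, with and without Polycomb. That check matters because the evidence comes from one cell line and protocol.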